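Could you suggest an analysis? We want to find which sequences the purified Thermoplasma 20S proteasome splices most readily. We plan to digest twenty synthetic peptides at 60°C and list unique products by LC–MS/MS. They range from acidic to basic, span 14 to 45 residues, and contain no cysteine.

Your candidates vary in size as well as sequence. When a side characteristic helps determine a score, the league table partly ranks that characteristic. Surfactant halos around bacterial colonies, for example, reward molecules that travel, so a very active strain can place low, probably through poor solubility.

For you, the obvious score is the spliced share, and I suspect it will reward shortness. With constitutive proteasome it tends to decline with length, for all the extra pairings available. End-retaining products are about half spliced and internal ones roughly 13%, probably because end fragments are more abundant. You could mistake your shortest peptides for preferred sequences.

Split the products by whether they include an original terminal residue, and judge preferences from the internal class. To check your archaeal enzyme, plot against length: the terminal proportion should decline while each class's share stays fairly flat. Also look for misassembled chains in the undigested peptides, because once cleaved they can pass for splicing, unseen by enzyme-free controls. Remove products with their junctions, and confirm your best hits on independently synthesized material.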